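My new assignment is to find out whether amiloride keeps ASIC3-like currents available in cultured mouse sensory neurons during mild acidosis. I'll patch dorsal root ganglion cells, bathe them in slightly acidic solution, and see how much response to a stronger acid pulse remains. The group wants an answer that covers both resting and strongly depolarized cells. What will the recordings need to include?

It's tempting to record at rest and assume a gating effect carries over. But with rat ASIC3 in CHO-K1 cells, amiloride's acidic shift of steady-state desensitization is almost gone at +50 mV with internal sodium. I can't tell from that what mouse neurons will do, especially with other subunits present, so I have to look.

I'll compare −70 and +50 mV, giving 20 seconds near pH 6.9 with or without 1 mM amiloride, then pH 6 without drug. Each peak gets divided by a response from pH 8 at that voltage. Calcium and pipette solution must match, since the internal cation could be part of the effect. I'll also try longer conditioning in case the drug is merely delaying desensitization.

Slower current decay can't serve as my shortcut, because in the recombinant channel it persists even when protection is lost.

I want similar drug-free desensitization at both potentials and protection at −70 mV before interpreting the comparison. I'll claim protection in depolarized neurons only if I measure it there.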